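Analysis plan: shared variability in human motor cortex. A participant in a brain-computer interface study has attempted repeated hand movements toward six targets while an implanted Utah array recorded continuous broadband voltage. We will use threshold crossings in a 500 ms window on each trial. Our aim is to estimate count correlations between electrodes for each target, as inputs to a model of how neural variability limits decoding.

**Rationale.** Crossings will be extracted from spatially whitened voltage. Conventional median subtraction leaves background that is shared among subsets of electrodes, even 400 μm apart. This can generate simultaneous crossings that our model would treat as neural covariation. Neither good tuning nor normal waveforms rule it out.

**Baseline.** Using conventional detection, we will calculate the proportion of crossings that coincide within ±0.5 ms for every pair. A broad excess over chance, approximately the second electrode's rate multiplied by 1 ms, will be taken to suggest shared background.

**Preprocessing.** A third-order Butterworth high-pass filter at 300 Hz will be run in both directions. Dead channels will be removed and the across-channel median subtracted, yielding X.

**Whitening.** We will factor the channel covariance as C = EΛEᵀ and calculate W = E(Λ + εI)^(−1/2)Eᵀ, using the smallest ε that stabilizes near-zero eigenvalues. This ZCA transform preserves the association between outputs and electrodes. To prevent spikes from shaping it, events exceeding 3σ in WX will be masked and C estimated again from the remaining samples of X. The resulting W will be applied to all samples.

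**Detection.** The initial threshold will be −6σ of the whitened background, subject to waveform inspection. Events will be aligned to their local minima, and deflections beyond 20σ rejected. Of two minima within 0.2 ms, the deeper will be retained. Counts will then be correlated across trials within each target.

**Validation.** Evidence for the procedure is sparse and comes from monkeys, so we assume no particular amount of inflation. Coincidences and correlations will be plotted against distance with and without whitening. We will interpret correlations as neural only if excess coincidences largely disappear and most channels retain their waveforms. Should rates decline, comparisons will be rate-matched, because spike loss itself reduces correlations.

**Limitations.** Slow drift and multiunit pooling may still elevate the estimates. We will make no claims about submillisecond synchrony, which whitening could alter.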